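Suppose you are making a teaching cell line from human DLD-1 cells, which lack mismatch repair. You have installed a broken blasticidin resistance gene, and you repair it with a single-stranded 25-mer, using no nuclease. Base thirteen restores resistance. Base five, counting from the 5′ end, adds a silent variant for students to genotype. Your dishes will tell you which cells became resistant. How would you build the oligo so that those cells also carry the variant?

With an ordinary backbone, most won't. An endonuclease apparently snips off the 5′ arm after annealing, and capping the tip can't stop a cut further in. So protect the bonds immediately 3′ of your variant: make five–six, six–seven and seven–eight phosphorothioate. Slide that block inward and you leave a gap where the variant can still be cut loose. Put it right alongside, and most colonies should keep both changes. The evidence comes from one mouse locus, so check by sequencing colonies made with and without protection.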